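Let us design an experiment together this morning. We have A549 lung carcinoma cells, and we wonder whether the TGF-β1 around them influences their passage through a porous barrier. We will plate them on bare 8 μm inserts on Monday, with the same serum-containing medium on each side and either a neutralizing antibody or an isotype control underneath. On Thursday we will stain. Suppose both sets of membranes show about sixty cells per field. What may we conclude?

You may conclude that equal numbers are clinging to the membranes on Thursday. You cannot yet say that the antibody has no effect, because some of your cells are in the plate you were about to throw away.

Given days, and serum in both chambers, A549 cells pass through the pores and fall to the bottom of the well. With serum alone, few do. Put TGF-β1-blocking antibody in the lower chamber and the number down there rises, even in cases where the membranes look alike.

Why would a cell fall? It holds on by focal adhesions tied to its cytoskeleton, and disrupting that apparatus loosens its grip. More crossing, or better survival and growth after landing, could also fill the floor, so do not name the mechanism from this count alone.

On Thursday, then, stain your inserts and save the plate. Draw off the medium, fix with 70% ethanol, give it two PBS washes, and count eight random fields at 100×. Run three independent experiments, and show me floor and underside results for antibody and isotype side by side.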